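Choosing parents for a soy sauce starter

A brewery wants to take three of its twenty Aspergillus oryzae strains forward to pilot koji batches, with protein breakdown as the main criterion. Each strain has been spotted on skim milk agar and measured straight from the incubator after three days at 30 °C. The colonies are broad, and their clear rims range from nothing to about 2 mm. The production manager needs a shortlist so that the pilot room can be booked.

Most people would pick the widest rims, but A. oryzae can grow over its halo as it forms, so this may discard good secretors that spread quickly. Reading earlier may leave little digestion to measure. Instead, grow equally inoculated plates for 3 days at 30 °C, then hold them for 7 days at 4 °C, protected from drying. Growth essentially stops while secreted enzyme keeps diffusing and digesting. Shortlist by halo width, (clearing diameter − colony diameter)/2. These timings are not optimized, so check that a known producer clears beyond its edge, and confirm candidates with supernatant assays.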